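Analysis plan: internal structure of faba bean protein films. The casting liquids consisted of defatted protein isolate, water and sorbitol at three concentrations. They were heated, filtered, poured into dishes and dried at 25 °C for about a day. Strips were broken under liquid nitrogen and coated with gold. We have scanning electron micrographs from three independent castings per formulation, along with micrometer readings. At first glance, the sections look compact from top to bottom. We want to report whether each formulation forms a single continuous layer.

Read each fracture across its full thickness, and base the structural description directly on those images. This is adequate because of what went into the dishes.

Fracture images can mislead when a film dries slowly from a wax emulsion. Wax may collect at both faces, and because scanning electron microscopy (SEM) mainly shows relief, those zones can look continuous with the protein. Such films need lipid-stained optical sections and a check of both surfaces. Our liquids contained only defatted protein, sorbitol and water. There is no lipid phase to segregate, so the ordinary analysis applies.

1. Code the image files so that the person scoring them does not know the sorbitol concentration.
2. Retain sections in which both edges are visible and in focus. Exclude fields obscured by charging or beam damage, and record each exclusion.
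3. Score the same number of widely spaced fields from each casting for pores, cracks, aggregates and internal boundaries, using matched magnifications.
4. Check any apparent boundary against a second fracture from the same film. A step created during snapping is unlikely to recur at the same depth.
5. Measure thickness on sections viewed squarely and compare it with the micrometer readings. Investigate large disagreements for specimen tilt or an incomplete section.
6. Average the measurements within each casting, then summarize each formulation across its three castings. Fields from one film are not independent replicates.
7. Select representative images, add scale bars and label the air side.

If the full survey confirms the first impression, we will report that the films formed a compact, continuous single layer at the resolution examined. Any recurring pores or cracks will be described by formulation. No additional casting or staining is planned.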